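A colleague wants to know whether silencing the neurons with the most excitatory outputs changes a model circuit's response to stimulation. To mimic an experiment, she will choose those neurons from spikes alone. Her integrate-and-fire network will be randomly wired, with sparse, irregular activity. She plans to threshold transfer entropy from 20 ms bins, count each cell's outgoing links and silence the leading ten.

The silencing result will only be interpretable if those counts reflect excitatory outputs. As planned, many counted links will be anticorrelated pairs, mostly without synapses, because transfer entropy is blind to sign. A stricter cutoff would sacrifice real links too. Filtering by sign can recover seven to nine times as many connections at 80% precision under her conditions.

She should settle the lag first, as a poor choice can turn real excitation negative. If her delays vary, her exact spike times let her inspect 1 ms cross-correlograms and try signing at each peak, verifying the pipeline against the model's wiring.

From binarized trains, she should tabulate source state against later target state and accept only pairs with n11·n00 > n10·n01, where 1 means a spike. She should then apply the power that minimizes score skewness and regress out each pair's background. That is the source's mean outgoing score multiplied by the target's mean incoming score, calculated without the pair.

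Unused synapses will remain invisible. She should threshold the residuals and choose her ten cells from those counts.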